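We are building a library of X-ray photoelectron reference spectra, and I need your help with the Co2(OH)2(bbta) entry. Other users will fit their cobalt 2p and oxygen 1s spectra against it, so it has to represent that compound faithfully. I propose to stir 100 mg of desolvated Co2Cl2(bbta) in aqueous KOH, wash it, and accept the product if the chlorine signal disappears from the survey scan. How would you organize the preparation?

Make the reference with aqueous ammonia. KOH exchange can leave significant Co(OH)2 beside this framework, adding its own cobalt and oxygen signals while contributing no chlorine to warn you. Only limited powder diffraction supports that finding, and it varies from lab to lab, so your plan should include a pattern of the actual reference batch.

Allow about a week. Leave the solid in 100 mL of 1 M aqueous ammonia for 24 hours at room temperature, filter, and repeat twice with fresh solution. This removes essentially all the chloride and largely prevents the impurity. Next, soak it in water for three days, renewing the water daily until pH paper shows that it is no longer basic. Filter, rinse with methanol, heat for 12 hours at 160 °C under vacuum, and keep it under nitrogen.

Request synchrotron diffraction if you can, since a laboratory instrument may miss small amounts of Co(OH)2. You should find only framework reflections, with chlorine below 0.01% by elemental analysis. With those results, record the library spectra from that batch.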